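The free N–H band near 3433 cm⁻¹ shrinks when amides form hydrogen bonds. I read that in light-oxidised triarylamine amides a few radicals shrink it too, probably by gathering neutral molecules around them. Bonding calculated from the loss is therefore only a maximum.

My other reading concerned cellulose grafting, where an ester band is supposed to report attached polymer. Unattached crosslinked particles come down with the cellulose and add to that band unless they are removed first. Neither spectrum reveals which source produced the change.

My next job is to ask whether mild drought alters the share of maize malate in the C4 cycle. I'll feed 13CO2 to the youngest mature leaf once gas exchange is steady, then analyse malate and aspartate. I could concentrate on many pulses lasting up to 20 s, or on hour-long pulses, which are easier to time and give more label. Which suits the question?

The larger signal is also the less selective one, and whatever else feeds it gets booked to the target. My equivalent of the radicals and stray particles is probably malate that acquires label slowly, outside photosynthesis. If drought increased it, I could report an expanded cycle pool where nothing had expanded. Unlike the particles, it can't be centrifuged away, so I need to distinguish it kinetically.

I'll choose short pulses, with replicates at 0, 5, 10 and 20 s. Aspartate is almost entirely active, so I'll regress percent unlabelled malate on percent unlabelled aspartate across individual samples and take 100 minus the intercept, separately for dry and watered plants. A few later samples will check that aspartate labels nearly completely and supply the malate plateau as an upper bound. Since other labs' findings are inconsistent, I'll measure the gap between the estimates in each group.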